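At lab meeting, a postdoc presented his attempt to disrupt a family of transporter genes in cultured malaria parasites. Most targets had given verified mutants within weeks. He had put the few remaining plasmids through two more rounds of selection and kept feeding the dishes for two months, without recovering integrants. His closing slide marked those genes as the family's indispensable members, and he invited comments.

Change those labels to "Undetermined (no integrants recovered)" until independent genetic evidence is available. The extra rounds reused the same plasmids at the same loci, so they preserved any technical obstacle. Perhaps one in six nonessential genes fails this way, though that estimate is shaky and should be checked on targets known to tolerate deletion. Where family members substitute for one another, such failures can outnumber essential genes.

A verified viable knockout would establish dispensability in culture. To claim essentiality, he needs to induce gene loss, confirm it, and show that multiplication stops.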